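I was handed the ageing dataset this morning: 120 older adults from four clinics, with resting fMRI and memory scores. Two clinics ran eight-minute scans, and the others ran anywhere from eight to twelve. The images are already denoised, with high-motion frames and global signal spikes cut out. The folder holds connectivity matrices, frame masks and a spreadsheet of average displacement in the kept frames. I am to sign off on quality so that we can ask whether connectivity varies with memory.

A quick sign-off based on that spreadsheet could call these data clean while connectivity still depends on frames lost. The averages leave out the worst movements and don't count what was cut for signal spikes.

So I need two more columns from the masks: frames scrubbed and proportion retained. Clinic by clinic, I'll correlate all three measures with every connection, permute each for a null, and look for over 95% shared area between observed and null densities.

If anything fails, I'll revisit denoising and inspect individuals. Corrupted images and unfixable normalisations go, as does anyone above Q3 + 3 × IQR for motion or below Q1 − 3 × IQR for retention. I'll exclude by proportion, since counts penalise longer scans. Then I rerun everything. If a check still fails, I could drop the lowest-retention people one by one until all pass, but needing many would mean changing the denoising.

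That tunes exclusions to a conventional cutoff, and passing won't prove the memory associations unbiased. I'll settle everything before opening the scores and report overlaps before and after.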